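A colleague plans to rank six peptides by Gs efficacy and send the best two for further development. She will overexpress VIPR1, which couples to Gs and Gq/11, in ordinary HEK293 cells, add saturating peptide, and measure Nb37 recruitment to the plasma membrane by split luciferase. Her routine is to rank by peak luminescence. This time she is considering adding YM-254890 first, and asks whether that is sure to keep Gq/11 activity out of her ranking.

Yes, provided she confirms that the inhibitor is working, it will remove the Gq/11-dependent signal in this system.

Her routine needs that change. With overexpressed VIPR1 in these cells, Nb37 at the plasma membrane reports a Gq/11-dependent signal as well as Gs. The extra signal can be early and brief, so it can inflate a peak and promote a peptide that is only a modest Gs activator.

She should pretreat with 1 µM YM-254890 for 30 minutes at 37 °C and keep it present throughout the read. Matched wells should receive 0.1% DMSO, and a known Gq/11 response should be included to verify the block. She can read every 30 seconds through a 5-minute baseline and 30 minutes of stimulation, normalise each well to its baseline, subtract the vehicle response, and compare whole traces.

The inhibitor also removes any real influence of Gq/11 on Gs, so what remains is an estimate of Gs activity without that input. She should report both traces wherever they differ and choose her two peptides from the inhibitor-treated responses.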